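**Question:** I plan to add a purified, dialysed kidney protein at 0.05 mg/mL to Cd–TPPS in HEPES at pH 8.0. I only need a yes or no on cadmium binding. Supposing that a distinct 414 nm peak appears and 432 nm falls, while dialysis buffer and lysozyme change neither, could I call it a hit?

**Best answer:** Your readout shares a tube with material that might dampen it, much as leftover hydroxylamine can abolish a protein's signal in mass spectrometry. Here, protein can bind freed TPPS and red-shift it, obscuring the 414 nm peak, which is why negatives need repeating with 0.1% SDS.

But that misleads you only if you interpret a missing peak or its size. Shifting dye away from 414 nm cannot create a peak there. Some of your released dye may well be masked, and the answer would still be yes.

Run it as planned. If you see that paired rise and fall against unchanged controls, record a qualitative cadmium-binding hit.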